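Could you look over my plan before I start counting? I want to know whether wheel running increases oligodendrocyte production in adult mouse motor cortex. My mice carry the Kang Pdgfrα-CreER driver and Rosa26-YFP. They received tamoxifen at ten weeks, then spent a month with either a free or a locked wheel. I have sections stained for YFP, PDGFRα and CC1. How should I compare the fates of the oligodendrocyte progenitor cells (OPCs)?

Most people would first count the share of YFP-positive cells that are CC1-positive, and that is right here. The Kang driver can give widespread, seemingly nonspecific labeling when paired with Tau-mGFP, which calls for tracing with the weaker Rivers driver. Your reporter is Rosa26-YFP, with which Kang labels OPCs specifically, so keep your cross. Score labeled cells as PDGFRα-positive progenitors or CC1-positive oligodendrocytes, blind to housing. Check that both groups have a similar fraction of their OPCs labeled, then compare the differentiated share, treating each mouse as one replicate.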